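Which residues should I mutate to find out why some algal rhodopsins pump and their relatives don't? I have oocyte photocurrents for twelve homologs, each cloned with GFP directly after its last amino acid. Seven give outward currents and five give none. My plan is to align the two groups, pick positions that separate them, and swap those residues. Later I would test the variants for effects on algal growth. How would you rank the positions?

Hold off on ranking, because your five negatives may include working pumps. Some rhodopsins lose their photocurrent when GFP, or even a short epitope, is attached directly to the C terminus. Others reach the oocyte surface poorly. Your alignment could end up identifying residues that govern tag tolerance or delivery.

Make an untagged clone of each of the five. Also make a version with any predicted targeting peptide trimmed, rat gastric H+/K+-ATPase β-subunit residues 1–105 at the front, and the Kir2.1 Golgi trafficking signal separating rhodopsin from fluorophore. You need both, since deleting GFP won't necessarily get enough protein to the membrane. Record them alongside the original fusions and one of your active homologs, using the same oocyte batches.

Move any homolog that pumps in either form into the active group. Leave the others out of the ranking until untagged protein has been assayed independently, because this rescue is known from essentially one protein. Then see whether two groups remain to compare. For the growth work, use untagged variants unless you have shown that the tagged ones function.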